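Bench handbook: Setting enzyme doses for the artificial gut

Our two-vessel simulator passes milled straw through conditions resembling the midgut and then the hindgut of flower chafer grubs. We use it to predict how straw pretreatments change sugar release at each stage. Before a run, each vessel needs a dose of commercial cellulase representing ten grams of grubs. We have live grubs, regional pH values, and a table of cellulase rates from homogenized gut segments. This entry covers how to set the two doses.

1. Base both doses on gut contents. Everything added to a vessel can reach the straw, whereas a grub's peritrophic membrane keeps straw away from midgut wall enzymes. The existing table includes those enzymes and could overdose the first vessel severalfold, shifting predicted sugar release upstream.

2. Weigh fresh grubs and isolate the midgut and hindgut compartments. Use separate dishes, each holding about 100 µL of cold buffer at luminal pH, to prevent mixing between regions.

3. Cut along each segment and through the peritrophic membrane. Gently wash all fluid and straw into one tube, and put the wall in another. Avoid scraping, which would add tissue enzymes to the dose.

4. Only now bead beat the samples. Spin at 20,000 × g for 10 minutes at 4°C and collect the soluble extracts.

5. Rinse pellets with protease inhibitor solution, extract for 10 minutes on ice with mild lysis detergent, and clarify. Otherwise, enzymes attached to straw go uncounted.

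6. Assay both extracts on microcrystalline cellulose at regional pH with matched blanks. Carboxymethylcellulose mainly reports endoglucanase and could give different doses.

7. Find activity per gram as (µmol reducing sugar per minute) × (extract volume / assayed volume) / (total grub mass). Add the two extracts, and combine hindgut compartments because one vessel represents them all. Record walls separately.

8. Check that contents plus wall approximately equal intact segments from other grubs, since losses would lower the doses. Measure luminal shares for each species, as there is too little evidence to borrow a correction factor. Equal shares preserve the old ratio between vessels, but absolute doses still require luminal values.

9. Multiply each region's mean luminal activity per gram by ten grams. Divide by the commercial stock's activity per mL, measured under that vessel's conditions, to obtain the volume to add.

10. Set residence times independently, because matching enzyme capacity alone does not reproduce digestion.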